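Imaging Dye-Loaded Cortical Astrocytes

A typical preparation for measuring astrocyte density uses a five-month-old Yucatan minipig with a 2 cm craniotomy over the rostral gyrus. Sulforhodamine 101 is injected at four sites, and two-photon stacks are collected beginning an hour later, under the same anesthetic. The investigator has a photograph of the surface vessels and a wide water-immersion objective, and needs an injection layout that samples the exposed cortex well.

Center the opening on the region of interest and distribute the four sites across the area that the objective can reach.

A different layout is needed when a growing pig recovers and is reopened weeks or months later. During that interval, the skull remodels and the brain tilts relative to it, so lateral cortex can end up beneath bone. Limited observations in young Yucatans favor medial injections for such work. Here, imaging begins an hour after labeling. The skull cannot remodel appreciably in that time, and crowding the sites medially would only narrow the sample.

1. Open the dura carefully, control bleeding, and keep the cortex moist with warm artificial cerebrospinal fluid.
2. Bring the objective into position before injecting. Establish how closely it can approach each bone edge while still focusing at the required depth.
3. Choose four well-separated points within that area, such as the corners of a square around the center. Medial and lateral points are both suitable. Adjust them to avoid surface vessels, particularly the sagittal sinus and its veins.
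4. Inject slowly, using the same dye concentration, volume, and depth at every point. Mark each location and time on the vessel photograph.
5. Cover the cortex with a transparent window that damps pulsation without compressing the vessels.
6. After the loading period, locate the sites from the photograph and image them in injection order, keeping acquisition settings and depth ranges consistent.
7. Count labeled astrocytes in a defined volume away from each needle track, and divide the count by that volume.

If a site is dim, check for a blocked pipette, dye reflux, surface blood, or a bubble beneath the objective. The vessel photograph will confirm that you are looking at the injected spot, and there is no reason to remove more bone in search of it.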